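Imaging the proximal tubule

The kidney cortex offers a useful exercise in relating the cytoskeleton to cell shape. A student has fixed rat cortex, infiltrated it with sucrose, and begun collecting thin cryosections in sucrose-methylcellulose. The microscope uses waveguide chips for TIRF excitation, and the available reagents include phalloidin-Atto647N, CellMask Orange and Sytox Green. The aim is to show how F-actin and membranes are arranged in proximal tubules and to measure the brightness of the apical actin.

The decisive choice is to give each of the two stains its own section. Applying both to one section seems economical, but on a waveguide the combination produces dense bright spots of actin label that are absent with phalloidin alone. The evanescent field extends only about 150 nm and peaks at the surface, so these deposits can add appreciably to actin measurements. Atto565 conjugates behave the same way, which is why replacing a supposedly sticky Atto647N does not solve the problem.

1. Collect adjacent sections on two poly-L-lysine-coated chips, and keep their solutions apart throughout.
2. Remove the pickup medium with three 10-minute PBS washes at 37 °C. Residue hides binding sites, so revisit this step first if labeling is uneven. Some preparations do well with 20 minutes at 0 °C.
3. Incubate one chip with phalloidin at about 1:100 and the other with CellMask at 1:2,000, both in PBS for 15 minutes at room temperature. Wash each twice for 5 minutes.
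4. Label the nuclei on both with Sytox Green at 1:500 for 10 minutes, wash twice more, and mount. This counterstain combines cleanly with phalloidin.
5. Expose the membrane section through the waveguide until the background beside the tissue is steady, and then record. CellMask binds the chip itself, as do DiI and DiO. The tissue signal left after bleaching generally holds for more than five minutes.
6. Inspect the actin image. Brush borders should be labeled, and the surrounding waveguide should have no spots.

Use the nuclei to find corresponding tubules. The pair of images supports comparison of tubular structure, but not fine colocalization.

The artifact has been described only qualitatively, and its mechanism is unknown. To verify it in your preparation, image a phalloidin-only section and a doubly stained one with unchanged settings. If both are spotted, seek another cause.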